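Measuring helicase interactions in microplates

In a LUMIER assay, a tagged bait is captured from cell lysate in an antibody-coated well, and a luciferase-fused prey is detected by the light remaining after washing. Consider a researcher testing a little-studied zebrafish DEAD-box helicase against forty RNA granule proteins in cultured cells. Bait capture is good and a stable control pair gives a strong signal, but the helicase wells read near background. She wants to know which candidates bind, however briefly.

Contacts broken by ATP turnover can vanish before the plate is read. Because turnover requires magnesium, the first remedy to try is chelation, keeping the bait full-length and wild type.

Extract cells in 1 mM EDTA, 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, omitting magnesium and ATP. The coating antibody must tolerate the reductant. After an hour's capture at 4°C, rinse three times with this solution. Supply any magnesium the luciferase needs only at readout.

In parallel wells, substitute 5 mM magnesium acetate for EDTA, both alone and with ATP or AMP-PNP. Divide luminescence by captured bait and compare with an unrelated bait. Screen with and without nucleotide, since it can secure one prey and evict another. Chelation has been tried on few helicases and is unsuitable for metal-dependent complexes.

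Copying Vasa's motif II E→Q trap is an unreliable shortcut, as the resulting enzyme may grip RNA yet bind prey poorly. Reserve it for cases where it outperforms wild type on the same plate.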